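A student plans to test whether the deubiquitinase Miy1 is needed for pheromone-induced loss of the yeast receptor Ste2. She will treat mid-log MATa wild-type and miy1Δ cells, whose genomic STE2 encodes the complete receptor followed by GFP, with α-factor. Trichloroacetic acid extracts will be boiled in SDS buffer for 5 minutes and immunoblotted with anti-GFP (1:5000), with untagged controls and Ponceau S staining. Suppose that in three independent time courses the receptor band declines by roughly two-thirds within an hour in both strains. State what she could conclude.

My first question is whether Ste2 still behaves as a receptor with GFP on its tail. The fusion keeps the whole cytoplasmic tail, including the phosphorylation and ubiquitination sites that drive internalisation, and pheromone binds on the other side of the membrane. The tag might alter the kinetics a little, but an unresponsive receptor would hardly fall by two-thirds within an hour of α-factor addition.

I also wonder about boiling, which can aggregate seven-transmembrane proteins and keep them out of the gel. To fake this result, though, aggregation would have to increase steadily with pheromone exposure in identically handled extracts. It is much more likely to cost a similar share of signal in every lane, and she has a measurable band, with untagged cells to establish its identity and Ponceau to check loading.

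I think she can conclude that Miy1 is not required for pheromone-induced loss of full-length Ste2-GFP under these conditions, and that the extent of loss over an hour is similar without it. That fits normal endocytosis and vacuolar degradation in the mutant, while leaving room for a small kinetic effect or a role shared with another deubiquitinase.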